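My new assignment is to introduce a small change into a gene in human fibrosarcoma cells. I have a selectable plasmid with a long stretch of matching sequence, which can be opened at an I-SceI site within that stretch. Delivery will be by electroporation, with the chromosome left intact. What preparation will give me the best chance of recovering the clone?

My reflex is to linearize first, but here that could leave me a third as many resistant colonies per viable cell, possibly with none targeted. Perhaps linear DNA gets degraded on the way in, though that is unproven. I'll send the plasmid in as a circle, together with a source of nuclear-localized I-SceI, so the ends appear after delivery. My change should sit roughly 1 kb from the site, because edits within a few hundred bases usually disappear. Support for this is limited, so I'll check against pre-cut donor with total DNA matched.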